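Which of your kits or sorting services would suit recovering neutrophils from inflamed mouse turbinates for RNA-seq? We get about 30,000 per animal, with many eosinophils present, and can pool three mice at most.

I don't supply kits or sorting services, but I'd use your local flow core for fluorescence sorting, followed by a low-input library prep. Around 30,000 cells is enough, so even with sorting losses you can probably keep each mouse as a replicate.

Keep digestion to 20 to 30 minutes and everything else cold. Sort live CD45-positive, CD11b-positive, Ly6G-high singlets through a 100 µm nozzle, excluding Ly6G-negative, Siglec-F-high eosinophils. Don't discard every Siglec-F-positive cell, as some nasal neutrophils express it. Check purity on a small aliquot sorted into buffer, because even a few eosinophils add RNA and RNases.

Collect 5,000 to 20,000 cells directly into RLT Plus with beta-mercaptoethanol, keeping the sorted volume small relative to the buffer, then vortex and freeze. Extract with Qiagen's RNeasy Plus Micro and use Takara's SMART-Seq mRNA kit, or its SMARTer Stranded Total RNA pico-input kit if the RNA is degraded. Expect a few nanograms at most.

Without a sorter, Miltenyi's anti-Ly6G beads over two columns are the best alternative, though purity will be less certain. Pilot two mice through library preparation, pool only if yields fall short, and aim for at least four independent samples per group.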